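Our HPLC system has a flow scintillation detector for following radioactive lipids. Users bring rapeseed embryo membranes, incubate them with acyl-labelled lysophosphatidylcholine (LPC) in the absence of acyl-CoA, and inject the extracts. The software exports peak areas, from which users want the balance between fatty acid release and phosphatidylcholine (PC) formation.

1. Measure each batch's endogenous LPC and add no more than an equal amount. Adding a large excess to enlarge peaks can make fatty acid dominate instead of PC.
2. Strengthen faint peaks by raising specific activity, which preserves the dose.
3. Check half to five times the pool, because the dose effect is not well established.
4. Sum the diacylglycerol and PC peaks, since diacylglycerol's label probably passed through PC.
5. Multiply stock specific activity by added LPC over total LPC. Otherwise, unlabelled substrate makes amounts read about half their true size.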